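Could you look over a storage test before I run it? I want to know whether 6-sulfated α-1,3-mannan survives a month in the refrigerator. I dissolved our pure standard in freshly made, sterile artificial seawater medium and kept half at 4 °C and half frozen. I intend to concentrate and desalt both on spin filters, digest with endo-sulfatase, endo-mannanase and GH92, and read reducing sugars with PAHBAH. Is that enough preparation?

Yes, go ahead as planned. Extra cleanup is needed for medium in which algae have grown, because spin filters retain their other secreted polymers and the enzymes can be inactive until the mannan is purified by anion exchange. Your bottles hold pure standard in fresh medium, so there is no exudate to remove.

1. Process equal volumes from both treatments in replicate. Include a freshly dissolved portion to measure losses on the filters.
2. Digest with excess enzymes, at 0.01–0.1 mg/mL, in 10 mM MOPS at pH 7.5 with 0.5 M NaCl and sea salts for calcium.
3. Give each sample a heat-inactivated control and subtract its reading.
4. Keep PAHBAH as your readout. It responds to the mannose-6-sulfate that these enzymes release, so you need no second sulfatase.
5. Calibrate against digested standard, correct for filter recovery, and compare the refrigerated, frozen and fresh portions.

If the refrigerated portion falls short by more than the replicate scatter, you can read that as a loss of assayable polymer during storage.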